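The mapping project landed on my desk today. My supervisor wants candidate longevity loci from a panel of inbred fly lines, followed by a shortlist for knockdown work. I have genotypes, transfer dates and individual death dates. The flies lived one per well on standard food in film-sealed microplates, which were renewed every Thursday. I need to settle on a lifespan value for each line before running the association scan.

These values could lead me to genes for surviving damp wells. Condensation builds up under film and seems to kill some lines more readily than others. I will first calculate each line's daily deaths over flies starting that day alive, looking for repeated climbs that reset after Thursdays. That would only be suggestive, so before shortlisting I want lifespans remeasured with 96-well plates replaced every 2–3 days throughout. Enlarging the wells would not fix this and might cost older flies. Line differences that shrink on the new schedule are suspect.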